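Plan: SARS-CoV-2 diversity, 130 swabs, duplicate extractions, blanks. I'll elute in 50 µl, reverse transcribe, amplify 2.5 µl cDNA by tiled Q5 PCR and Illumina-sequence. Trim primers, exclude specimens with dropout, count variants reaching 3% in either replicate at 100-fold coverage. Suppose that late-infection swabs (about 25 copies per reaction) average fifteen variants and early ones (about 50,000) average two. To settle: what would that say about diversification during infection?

With about 25 templates per reaction, each is roughly 4% of the pool, so one reverse-transcription error can clear the 3% threshold. Is that frequent enough to matter? At roughly one error per 10,000 to 100,000 bases, 25 copies of a 30 kb genome give about 8 to 75 errors per replicate, enough to explain the whole excess. At 50,000 copies, each error is only 0.002% and disappears.

Q5 faithfully copies errors already in the cDNA, and deeper coverage just rereads the same molecules. Blanks and dropout exclusion won't catch them. Accepting either replicate pools the errors from both, and the bias falls specifically on late swabs.

I should require variants in both independent extractions, compare specimens at similar inputs, preferably around 1,000 copies or more, and dilute early RNA to 25 copies before reverse transcription to measure the artifact. Requiring agreement will also lose real minor variants at low input.

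As planned, fifteen versus two would not demonstrate diversification, because low template number alone could produce it.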